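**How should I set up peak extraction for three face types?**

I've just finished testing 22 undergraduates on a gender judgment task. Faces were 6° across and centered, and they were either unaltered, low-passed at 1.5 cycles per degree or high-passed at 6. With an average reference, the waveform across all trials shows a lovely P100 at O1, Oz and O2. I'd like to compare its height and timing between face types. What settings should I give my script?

**Best answer**

Use PO7 and PO8 for all three types. Your lovely waveform could be hiding a negative high-pass deflection at O1, Oz and O2, where the script might mistake a window edge or rebound for the P100. Not every lab sees this, so plot each type at all five electrodes and retain only those that always peak positively.

Try 60 to 140 ms, going later for all types if any peak needs room. Don't presume the high-pass peak is slower or weaker, since reports go both ways on both measures.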